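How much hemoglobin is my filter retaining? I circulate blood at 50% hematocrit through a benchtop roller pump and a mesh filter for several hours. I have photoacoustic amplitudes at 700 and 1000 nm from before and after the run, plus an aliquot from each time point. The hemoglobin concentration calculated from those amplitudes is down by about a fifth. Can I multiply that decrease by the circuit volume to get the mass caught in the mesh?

That could give you a large mass even with a clean filter. Pumps rupture cells, and in concentrated blood, apparent hemoglobin from near-infrared photoacoustics falls roughly in proportion to the fraction lysed, although the released hemoglobin is still circulating.

Assay total hemoglobin chemically in both well-mixed, unspun aliquots, and multiply that difference by the volume. If the total is unchanged, estimate lysis as 1 − T/T0, where T0 and T are your initial and final photoacoustic totals. This relation has limited supporting evidence, so calibrate it with known mixtures of your blood and its lysate.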